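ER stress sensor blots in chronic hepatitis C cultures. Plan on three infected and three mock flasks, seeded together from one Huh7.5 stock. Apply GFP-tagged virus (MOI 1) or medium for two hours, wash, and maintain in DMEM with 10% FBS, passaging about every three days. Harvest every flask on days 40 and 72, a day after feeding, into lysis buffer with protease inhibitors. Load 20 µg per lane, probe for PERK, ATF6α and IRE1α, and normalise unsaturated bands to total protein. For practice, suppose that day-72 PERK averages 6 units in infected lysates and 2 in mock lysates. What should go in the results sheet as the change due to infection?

A comparison of infected and mock lysates is simplest in short experiments, where the two populations differ only in exposure to virus. Huh7.5 cells kept for 72 days can drift with passage, and PERK can respond to nutrient depletion. Here, however, the mocks come from the same stock, age alongside the infected flasks and are harvested at the same interval after feeding. Drift would have to produce a threefold difference that consistently followed infection across separate flasks, which is unlikely. Prolonged infection may select for tolerant cells, but that is itself a consequence of infection. It limits claims about mechanism without invalidating the comparison.

The blot also relies on a stable denominator and on signal proportional to the amount of protein. Chronic infection could alter a single housekeeping protein, but normalisation to total protein avoids that dependence, and the bands are unsaturated. The buffer has no stated phosphatase inhibitors, so PERK could lose phosphate and change mobility. This would matter for measuring activation, but should have little effect on abundance measured with a total PERK antibody across the whole band.

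The day-72 mock is therefore the right reference, and the calculation is 6 divided by 2. The results sheet should record a 3.0-fold level of total PERK in infected cultures relative to time-matched mock at day 72, equivalent to a 200% increase or a log2 fold change of about 1.58. The entry describes PERK abundance and does not by itself establish PERK activation.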